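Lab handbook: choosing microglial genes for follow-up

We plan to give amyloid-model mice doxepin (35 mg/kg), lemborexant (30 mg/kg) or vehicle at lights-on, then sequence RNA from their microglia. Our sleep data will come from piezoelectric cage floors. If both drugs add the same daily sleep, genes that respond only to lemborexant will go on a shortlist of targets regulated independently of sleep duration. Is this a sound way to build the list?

The plan needs a check first.

1. Treat the match as unconfirmed. Piezo scoring overstates sleep more under this doxepin dose than under lemborexant, so shortlisted genes could simply be responding to extra sleep.
2. Record EEG/EMG alongside piezo in an implanted subset under all three treatments, because brain and muscle signals measure sleep directly. Balance the order and allow washouts to limit carryover.
3. Call the list independent of duration only if the confidence interval excludes between-drug EEG sleep differences that are substantial relative to the gain. Otherwise, call the genes drug-responsive and leave duration open.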